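# Mapping cell death when a synthetic elicitor peptide does not kill

When you map an elicitor epitope, a synthetic peptide that triggers reactive oxygen species (ROS) without killing usually suggests that death needs more of the protein. Yet the same residues can kill when attached to a carrier.

In *Nicotiana benthamiana* leaves, SNP22, a 22-residue segment of the fungal elicitor SGP1, triggers ROS but no obvious death as a free peptide. As a purified His-tagged maltose-binding protein (His-MBP) fusion, it causes visible death at 1 µM. Some homologous segments also kill visibly only as fusions, although those fusions include four extra native residues at each end. The *Claviceps purpurea* segment kills in both formats, so peptides remain suitable there. The evidence is visually scored death in one elicitor family. Whether the discrepancy extends to other carriers, plants or families isn't established.

One guess is that free peptides differ in stability or folding. Alternatively, death may need a higher effective dose than ROS, in which case more or better-dissolved peptide could suffice. These steps apply either way.

1. Start by locating the epitope with overlapping synthetic 30-mers and a ROS assay. The scan is working if active peptides share a core that stays active when trimmed. Short peptides may miss segments: the *Botrytis* SNP22 peptide gives no ROS at 10 µM, although its longer fusion kills.

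2. Check the dose. On the same leaves, infiltrate the ROS-active peptide at 1, 10 and 50 µM beside full-length protein and a solvent-matched inactive peptide.

3. If the peptide does not kill, use a His-MBP fusion of exactly the same residues. Infiltrate it at 1 µM beside identically purified carrier. Fusions reveal killing that free peptides miss, although not every homolog kills this way, and a lethal fusion does not establish activity without the carrier.

4. Start checking specificity with alanine substitutions in both formats, then confirm in the full-length protein. The check is working if largely the same substitutions remove both responses. In SNP22, seven residues are essential for both fusion-triggered death and peptide-triggered ROS, while T41 is essential only for death. Either I25A or W44A abolishes both responses in full-length SGP1.

Report each minimum length with its format and readout, since these change together. For SGP1, the shortest lethal fusion carries 21 residues, while a 20-residue free peptide still triggers ROS.

If your free peptide kills specifically, keep using peptides. If neither format kills, check the insert and try a longer segment. If only the fusion kills and the carrier alone does not, map death with fusions and keep synthetic peptides for ROS.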